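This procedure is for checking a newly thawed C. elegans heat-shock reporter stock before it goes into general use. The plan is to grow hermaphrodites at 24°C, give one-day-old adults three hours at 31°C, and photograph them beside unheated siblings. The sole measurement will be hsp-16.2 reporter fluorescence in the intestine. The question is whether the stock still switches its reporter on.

The signal arises when heat activates the hsp-16.2 promoter in somatic cells.

1. Confirm the readout, because it determines the rearing temperature. Growth at 24°C nearly eliminates large gonad core granules after this shock, so scoring those requires 20°C from hatching. Somatic reporter induction, your only measurement, stays normal.
2. Heat the adults as planned, leaving siblings unheated to establish background fluorescence.
3. Photograph both groups with identical settings so that their brightness is comparable.
4. Accept the stock if heating clearly raises the signal. Keep rearing at 24°C for this check.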